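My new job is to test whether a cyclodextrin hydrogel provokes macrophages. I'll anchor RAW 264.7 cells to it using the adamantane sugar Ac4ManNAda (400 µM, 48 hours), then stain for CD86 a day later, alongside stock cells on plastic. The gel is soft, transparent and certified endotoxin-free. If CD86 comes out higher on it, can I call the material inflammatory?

Most people would suspect endotoxin in the gel, but the certificate answers that. I'm more concerned that my means of holding the cells is also something they live with for two days. Such tools can alter the state being reported, as when a fluorescent histone meant to track the cell cycle slows proliferation.

Here only the cells on the gel carry the anchor, so anything it does will be blamed on the material. I could reject a harmless gel.

In fact this labelling alone raises CD11b and pushes CD86 and F-actin to around lipopolysaccharide levels, probably through adamantane, and CD86 stays up at least 48 hours after washout. So I couldn't draw that conclusion. I'll put labelled and unlabelled cells on both surfaces and judge the gel between like-treated cells. On plastic, I'll also run vehicle, tag alone (amantadine, up to 800 µM) and sugar alone (ManNAc, fivefold higher).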